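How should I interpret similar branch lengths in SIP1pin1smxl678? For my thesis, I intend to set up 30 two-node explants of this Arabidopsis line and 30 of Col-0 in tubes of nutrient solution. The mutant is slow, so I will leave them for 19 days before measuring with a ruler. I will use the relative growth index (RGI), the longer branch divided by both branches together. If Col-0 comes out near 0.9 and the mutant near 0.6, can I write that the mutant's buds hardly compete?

No, those numbers would not support that sentence. In SIP1pin1smxl678 explants, one bud often takes the lead and later stops, and the second then grows. RGI drops as the second closes the gap, so by day 19 an explant with a clear spell of dominance can resemble one whose buds grew side by side. You need to see which bud grew when.

1. Number the tubes and record the top and bottom bud lengths every day until day 19, in both genotypes. This matters most, because you cannot reconstruct the order afterwards.
2. Count an explant as active if a bud exceeds 2.5 mm/day. Work out RGI for those explants only, and state what percentage of each genotype qualified.
3. Draw one graph per explant, with top length on one axis and bottom length on the other, and link the points in date order.
4. Look at the shapes. Buds growing together trace a diagonal. One dominant bud traces a line along its axis. A line that runs along an axis and then bends toward the diagonal shows growth passing from one bud to the other.

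A bend does not tell you why the second bud waited. Inhibition by the leader is the likely reason, but this line activates so slowly that independent buds with scattered starts and short growth periods could look the same. If you see bends and your thesis needs the cause, the first thing to try is cutting off the leader early in a subset, leaving its leaf attached. An earlier start by the remaining bud than in intact explants would support inhibition, while unchanged timing would point to its own slowness.

Wherever the bends appear, put the graphs next to the RGI values, describe the growth as sequential, and leave out the claim that the buds hardly compete.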